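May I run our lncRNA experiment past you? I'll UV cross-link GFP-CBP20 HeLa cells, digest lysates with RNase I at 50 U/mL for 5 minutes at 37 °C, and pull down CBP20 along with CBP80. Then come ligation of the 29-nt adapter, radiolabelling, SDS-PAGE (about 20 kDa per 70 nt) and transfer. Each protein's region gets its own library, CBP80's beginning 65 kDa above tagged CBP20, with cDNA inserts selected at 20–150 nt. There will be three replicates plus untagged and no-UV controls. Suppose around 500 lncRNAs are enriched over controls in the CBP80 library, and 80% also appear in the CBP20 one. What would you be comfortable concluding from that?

Consider a capped lncRNA bound by the complex. UV fixes its direct contacts while the cell is intact, so any exchange of partners during lysis or pull-down adds no covalent link. RNase then trims it, and SDS separates the subunits, leaving each fragment with the protein it touched.

A fragment on CBP20 could still reach the CBP80 region if it were long enough. A 65 kDa shift requires roughly 230 nt, or 200 nt plus adapter. Five minutes with RNase I should leave such fragments a small minority. Moreover, CBP20 cross-links near the cap, so reverse transcription from the far end would generally give an insert of about 200 nt, beyond the 150 nt cutoff. Premature stops or internal cross-links could let some through, but explaining 400 shared transcripts would require these exceptions to outweigh CBP80's own signal. That is unlikely, and a high-RNase lane showing a distinct CBP80 band would confirm the assignment.

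It is reasonable to conclude that about 500 lncRNAs contact CBP80 in cells, with about 400 supported by both subunits, as expected for capped transcripts bound by the cap-binding complex. Cap-proximal peaks would reinforce this. The remaining hundred do not establish CBP20-independent binding, since recovery used CBP20 and cross-linking efficiencies differ, and binding alone does not establish function.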